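A setting shared by unlike candidates favours whichever works best near it. Think of sensors that rely on short DNA strands changing shape as they bind. At one temperature a strand responds, while at another it binds silently, probably because its resting shape has shifted. A single-temperature screen can discard it.

Or think of a drug carried in an acid-resistant polymer. It releases well at the standard test pH but poorly in a fed monkey's more acidic intestine, where it probably crystallizes while trapped. Repeating either standard test only makes the misleading answer more precise.

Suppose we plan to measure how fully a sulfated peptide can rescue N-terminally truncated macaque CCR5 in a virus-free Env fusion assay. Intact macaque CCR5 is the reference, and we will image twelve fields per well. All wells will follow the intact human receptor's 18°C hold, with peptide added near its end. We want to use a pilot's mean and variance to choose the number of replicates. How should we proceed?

That calculation would rest on one inherited setting applied to different receptors. Our truncated receptor could be the silent strand, with 18°C as the unlucky screening temperature. Whereas the drug's test flatters it, ours probably understates rescue, and we would budget many replicates to measure a needlessly small effect. For macaque CCR5 this is a suspicion, so settle the schedule first.

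With human truncated CCR5, engagement appears to be slow and to require bound peptide. It calls for peptide throughout the hold, at about 27°C. Start there, and find the warmest fusion-free temperature for each macaque receptor separately. Add 200 μM peptide at mixing, hold for two hours, then allow two hours at 37°C without washing. Include late-peptide and 18°C wells, which should show less rescue if the pattern carries over. Calculate your replicates from the schedule that performs best.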